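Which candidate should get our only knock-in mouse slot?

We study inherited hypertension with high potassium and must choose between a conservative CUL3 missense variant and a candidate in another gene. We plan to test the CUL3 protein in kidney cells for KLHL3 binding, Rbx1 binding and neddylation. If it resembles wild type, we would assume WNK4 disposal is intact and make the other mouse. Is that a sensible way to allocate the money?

Eliminating candidates on normal assembly is common practice, but it could discard the allele you need, because those assays never examine WNK4. CUL3 E358Q expressed in cultured cells has normal adaptor binding, Rbx1 binding and neddylation and still fails to reduce its substrate. That is known for SPOP and EWS–FLI1, and it leaves your KLHL3 case open.

Before spending anything, blot WNK4 across graded, matched, nonsaturating amounts of both cullins, with a vector-only control and no proteasome blockade. Optimize until wild type unmistakably lowers it. Let this comparison lead your choice, since defects in substrate recruitment and ubiquitin delivery both show up there.

Alongside it, compare KLHL3–WNK4 co-precipitation from equal WNK4 inputs, because a buildup can cover for feeble binding. Good binding is insufficient grounds for dropping the variant.

If WNK4 falls equally across the range, count the variant as functional for WNK4 in those cells and favor the other candidate. If it reproducibly falls less and a chase confirms a longer half-life, give CUL3 the slot.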